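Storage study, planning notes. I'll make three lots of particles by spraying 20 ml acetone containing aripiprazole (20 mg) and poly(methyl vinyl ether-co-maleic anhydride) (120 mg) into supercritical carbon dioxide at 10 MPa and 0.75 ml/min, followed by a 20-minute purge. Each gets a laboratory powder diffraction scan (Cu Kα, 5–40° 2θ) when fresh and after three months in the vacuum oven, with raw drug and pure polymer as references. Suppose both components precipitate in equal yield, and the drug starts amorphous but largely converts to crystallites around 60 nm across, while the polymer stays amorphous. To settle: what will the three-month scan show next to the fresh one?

The misleading outcome here would be a stored sample that looks amorphous despite having crystallised. Both references could look perfect in that case, since neither tests sensitivity to small drug crystals within polymer.

Dilution is the first route to that error. With equal yields, the drug makes up 20/140, or about 14% by weight, so extensive conversion gives roughly 10% or more crystalline material. An ordinary laboratory scan detects roughly 1–5% of an organic crystal in an amorphous matrix, and this light-element polymer imposes no special absorption penalty. Masking would require most of the drug to remain amorphous, contrary to the premise.

Size broadening is the second route. For 60 nm crystallites near 20° 2θ, the Scherrer relation gives a width of 0.9 × 0.154/(60 × 0.985) radians, or about 0.13°. That is comparable to typical instrumental broadening and far narrower than a polymer halo spanning several degrees. The domains would have to shrink to roughly 5–10 nm before their peaks became hard to separate from the background. Neither effect, alone or combined, is likely to hide the conversion.

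The fresh scan should therefore show only broad amorphous halos, while the three-month scan should show distinct, fairly sharp aripiprazole reflections on top of a similar polymer halo. They will be much weaker than those of the raw drug, roughly a tenth of the integrated intensity, and slightly broader. Their positions may differ from the reference if another polymorph forms, but the crystallisation will be visible either way.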